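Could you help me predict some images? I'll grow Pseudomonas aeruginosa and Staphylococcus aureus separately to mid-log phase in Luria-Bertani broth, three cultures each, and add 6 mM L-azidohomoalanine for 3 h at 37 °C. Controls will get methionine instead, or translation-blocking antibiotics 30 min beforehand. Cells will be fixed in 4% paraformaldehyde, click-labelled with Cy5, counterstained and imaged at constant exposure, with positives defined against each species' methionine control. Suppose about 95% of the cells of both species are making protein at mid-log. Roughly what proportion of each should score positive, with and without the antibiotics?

Azidohomoalanine enters new proteins in place of methionine, so Cy5 signal accumulates in cells that translate during labelling. The substitution could impair proteins and slow growth, but to change your count it would have to stop translation before a cell acquired detectable label. That is unlikely here, since methionine in the broth keeps substitution partial, and three hours at 6 mM gives even slowed cells ample opportunity to label.

Expect roughly 95% positives, perhaps slightly more, in both species, although their brightness may differ. With effective antibiotic pretreatment, both should fall to a few percent or less and look much like the methionine controls, clearly counterstained but nearly dark in Cy5.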